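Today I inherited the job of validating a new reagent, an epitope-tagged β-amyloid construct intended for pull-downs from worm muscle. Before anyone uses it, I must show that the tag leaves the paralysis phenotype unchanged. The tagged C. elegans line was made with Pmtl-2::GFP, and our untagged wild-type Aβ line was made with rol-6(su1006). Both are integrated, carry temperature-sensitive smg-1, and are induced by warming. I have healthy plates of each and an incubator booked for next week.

The natural first move is to run the two lines together and approve the tag if the curves overlap. But I should expect them to differ even with a harmless tag, because Rollers paralyze later than intestinal GFP strains carrying the same construct. Earlier paralysis could wrongly condemn the tag, while overlapping curves could conceal a tag that weakens the phenotype.

So my first task is to obtain an untagged wild-type Aβ line with Pmtl-2::GFP and the same smg-1 background. I will move synchronized third-stage larvae from 16°C to 25°C and pilot counts every two hours from hour 12, since our Roller timetable might miss the onset. Then I need at least three runs, each with three populations and over 100 worms in total per line. Within each run, the tag's effect is the tagged line's time to 50% paralysis minus that of the GFP reference.

I will also blot for total Aβ at about 24 hours, normalized to loading, because separately integrated lines can express different amounts.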